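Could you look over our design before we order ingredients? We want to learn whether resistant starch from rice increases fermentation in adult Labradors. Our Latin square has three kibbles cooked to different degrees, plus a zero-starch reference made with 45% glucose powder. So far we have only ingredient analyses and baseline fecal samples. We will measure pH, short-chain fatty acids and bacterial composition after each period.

I would change the reference. So much glucose can produce diarrhea, probably by holding water in the intestine. The resulting high pH, scarce fatty acids and disturbed bacteria would flatter all three kibbles.

1. Make the reference from the same rice recipe, thoroughly extruded, or from pregelatinized starch. Simply reducing the sugar is a gamble because no safe level is established.
2. Pilot it, aiming for stools of 3.5–4 on a scale from 1 (liquid) to 5 (hard). Experience differs among laboratories and the replacement is unproven, so confirm tolerance in your Labradors.
3. Assay resistant starch in the finished kibbles and seek a wide spread. Within roughly 0.5–2%, expect little movement in total fatty acids or microbiota. Ground samples may not predict what reaches the colon, and cooking changes other things too.
4. Review stool scores, fecal dry matter, intake and weight before opening the fermentation results.
5. Express acids per gram of dry feces and inspect all diet pairs, but estimate the starch effect only from foods the dogs tolerated.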